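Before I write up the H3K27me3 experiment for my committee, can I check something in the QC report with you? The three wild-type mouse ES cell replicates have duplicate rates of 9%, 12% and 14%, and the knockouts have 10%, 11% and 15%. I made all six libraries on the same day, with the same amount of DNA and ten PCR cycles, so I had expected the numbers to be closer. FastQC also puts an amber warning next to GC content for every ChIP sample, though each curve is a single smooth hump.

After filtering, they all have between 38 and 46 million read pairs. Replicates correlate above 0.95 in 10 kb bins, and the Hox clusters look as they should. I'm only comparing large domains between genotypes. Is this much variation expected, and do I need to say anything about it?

Yes, that much variation is expected, and nothing here suggests a problem. Duplicate rates of 9% to 15% are comfortably low for ChIP-seq at this depth. Small differences in ligation efficiency, cleanup recovery, read number and flow cell loading easily produce that spread, even in libraries made side by side. Your genotypes also average almost the same, at about 12% each.

The amber GC warning is routine too. FastQC compares your reads with an idealised normal distribution, and H3K27me3 in ES cells is concentrated at GC-rich CpG islands, so some departure is natural. A single smooth hump in every sample is reassuring, and your depth, replicate agreement and Hox signal all support comparing large domains.

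For the committee, put the per-sample numbers in a QC table and add something like: "Libraries yielded 38 to 46 million filtered read pairs, with duplicate rates of 9% to 15% that were similar between genotypes. Replicate correlations exceeded 0.95 in 10 kb bins, and Hox clusters showed the expected enrichment."

The GC flag needs no mention. If someone asks, say that it is typical of a mark enriched at CpG islands. You can go ahead with the write-up.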